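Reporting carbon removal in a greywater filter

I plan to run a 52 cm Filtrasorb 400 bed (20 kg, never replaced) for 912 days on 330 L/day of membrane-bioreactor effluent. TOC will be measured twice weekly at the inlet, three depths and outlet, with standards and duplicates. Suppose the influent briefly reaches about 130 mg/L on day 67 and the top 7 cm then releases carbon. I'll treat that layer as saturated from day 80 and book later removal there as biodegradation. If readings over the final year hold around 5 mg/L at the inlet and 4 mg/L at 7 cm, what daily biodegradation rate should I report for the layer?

The layer removes 1 mg/L from 330 L/day, or 0.33 g of carbon daily. Release after a spike does not itself prove saturation, so could this still be adsorption? The layer holds about 2.7 kg of Filtrasorb, roughly 6 L, and will have treated some 30,000 bed volumes before the final year begins. Adsorption of bulk effluent organics is normally largely spent well before then, and any remainder would fade as the sites filled. A year of steady 20% removal, with roughly 25 minutes of contact, fits an established biofilm. Report approximately 0.33 g C/day as the layer's biodegradation rate over the final year.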